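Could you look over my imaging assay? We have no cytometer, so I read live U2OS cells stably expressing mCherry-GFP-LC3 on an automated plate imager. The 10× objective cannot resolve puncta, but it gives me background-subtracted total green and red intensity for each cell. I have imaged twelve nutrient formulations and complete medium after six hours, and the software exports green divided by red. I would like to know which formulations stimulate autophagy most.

Export the two intensities separately. Lysosomal acid quenches GFP, but lysosomes then digest mCherry, and within six hours whole-cell red can drop nearly as far as green. Dividing cancels that shared loss on an imager just as on a cytometer.

1. Repeat the plate alongside cells expressing mCherry-GFP without LC3, matching formulations and exposures. These capture fluorescence changes unrelated to LC3.
2. For each line and colour, calculate F = median intensity in the test well / median in complete medium on that plate.
3. Calculate R = F(LC3 line) / F(control line).
4. Report autolysosome formation as 1 − R(GFP) and degradation as 1 − R(mCherry).
5. Rank by formation, then see whether degradation follows. Take thresholds from complete-medium variation across at least three independent experiments.

Keep the cells alive, because fixation removes the pH gradient, and confirm that bafilomycin A1 largely prevents both losses.

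Findings differ between laboratories, so inspect your own red channel. If it holds steady in every formulation, the software's ratio remains useful.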